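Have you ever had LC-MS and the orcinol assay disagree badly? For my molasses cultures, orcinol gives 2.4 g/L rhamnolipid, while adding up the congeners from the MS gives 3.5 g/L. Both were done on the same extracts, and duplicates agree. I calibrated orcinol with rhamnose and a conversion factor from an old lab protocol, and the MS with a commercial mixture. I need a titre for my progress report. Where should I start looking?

Start with the conversion factor, as a gap this size often comes from calibration. Rhamnolipid mass per mass of rhamnose is about 3.1 for the common mono and 2.0 for the di, so a di-based factor on mono-rich samples could explain nearly all of it. Recalculate from your congener ratio, and check whether your rhamnose was the monohydrate.

Next, check the commercial mixture's stated purity and composition. Treating it as pure inflates the MS titre, and congeners respond differently. Running that mixture through orcinol tests both calibrations together.

If they still disagree, check MS matrix effects by dilution and spike recovery. Molasses sugars would push orcinol up, so they don't explain this.

For the report, give the purity-corrected MS titre if recovery is good, naming the calibrant and quoting orcinol alongside.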